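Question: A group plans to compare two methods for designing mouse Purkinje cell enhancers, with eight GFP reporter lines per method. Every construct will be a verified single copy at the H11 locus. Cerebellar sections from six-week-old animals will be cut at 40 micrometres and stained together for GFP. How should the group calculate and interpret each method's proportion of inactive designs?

Model answer: Differences in insertion position would ordinarily be the first concern, but all constructs occupy one locus.

The weak point is that the calculation counts blanks from a population whose presence goes unchecked. A reporter can be missing because its host cells have been lost or altered, regardless of whether the enhancer is functional. Limited observations in flies suggest this possibility, and in mice it is a suspicion to test. If one method's lines had abnormal Purkinje cells, that method would appear to produce silent sequences, and the abnormality could go unreported.

Neither verified inserts nor positive lines exclude this, so classification must come after a co-stain. Stain each negative line for GFP and an independent Purkinje marker, such as calbindin, beside age-matched positive sections. Count a design as inactive at this age only if normally marked cells lack GFP. If both signals are missing despite successful staining, it is inconclusive. Report active, inactive and inconclusive counts separately, each out of all eight lines per method.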